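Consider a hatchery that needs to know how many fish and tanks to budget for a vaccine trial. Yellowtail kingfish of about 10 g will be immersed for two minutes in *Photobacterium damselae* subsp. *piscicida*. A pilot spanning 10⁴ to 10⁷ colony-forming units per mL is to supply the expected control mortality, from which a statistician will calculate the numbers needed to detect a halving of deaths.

The budget depends heavily on how many controls die, because halving a small risk produces a difference that takes many fish to detect. A pilot in intact kingfish is a poor foundation. Although injection kills them readily, their skin and mucus admit the bacterium poorly. Brief baths cause some deaths, but survival is relatively high and does not track concentration consistently over this range. Choosing the strongest bath is therefore unlikely to make the trial affordable.

Secure entry before collecting the pilot data. With ethical approval, anesthetize unvaccinated fish from the trial cohort, make a single scalpel cut of 1–2 mm on each tail, and immerse them for two minutes at the candidate concentrations. For the isolate in which this is known, mortality in 10 g kingfish then depends on dose and is high at the upper concentrations.

How well this route measures vaccine protection is not established, so the halving of deaths remains a planning assumption. Select the concentration from the cut fish, give their mortality and tank variation to the statistician, and budget for the same procedure in both arms.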